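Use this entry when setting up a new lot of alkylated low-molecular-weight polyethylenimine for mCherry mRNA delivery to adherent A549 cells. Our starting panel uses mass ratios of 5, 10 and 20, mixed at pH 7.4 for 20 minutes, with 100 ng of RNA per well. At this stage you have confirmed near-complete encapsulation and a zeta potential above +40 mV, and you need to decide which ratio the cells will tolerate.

1. Measure each diameter at 20 minutes before ranking safety. Ratio 5 can aggregate despite good binding and charge.
2. Flag micron-sized preparations, however bright the wells. They probably sediment, raising expression and toxicity above those of polymer-rich mixtures.
3. Remake flagged ratios at pH 5.4 with unchanged amounts, alongside buffer-only and polymer-only controls. Reduced size with restored viability points to aggregation, although acidity may have other effects.
4. Select a dispersed, tolerated preparation that delivers enough. Try a higher ratio first, since acidic mixing can weaken delivery.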